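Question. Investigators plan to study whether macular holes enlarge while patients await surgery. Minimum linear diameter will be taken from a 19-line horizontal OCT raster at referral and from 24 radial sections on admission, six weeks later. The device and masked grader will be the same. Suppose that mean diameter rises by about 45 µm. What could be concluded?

Model answer. One measurement looks along a single direction, while the other takes the largest of many. For anything that is not round, searching more directions tends to return a bigger number, even if the object never changes.

Here the search widens at the second visit, so the method imitates growth. The investigators could blame waiting for an increase that they would also find by taking both scans on one morning.

Enlargement is therefore neither shown nor excluded. Minimum linear diameter is the waist of the widest meridian, which is usually not horizontal, and standard rasters read about 45 to 50 µm below radial scans. That could account for the whole rise. The investigators should acquire 24 manually centered radial sections at both visits, select the widest meridian each time, and compare the narrowest gaps in those sections.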